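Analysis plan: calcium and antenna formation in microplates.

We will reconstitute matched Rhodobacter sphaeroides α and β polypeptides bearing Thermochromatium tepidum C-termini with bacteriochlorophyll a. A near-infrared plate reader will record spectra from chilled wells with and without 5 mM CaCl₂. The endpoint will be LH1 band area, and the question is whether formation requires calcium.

The primary comparison will use unsalted Tris near 0.02 M ionic strength, with 15 mM NaCl controls balancing the CaCl₂. Phosphate precipitates calcium and is excluded. Near 0.06 M, this chimera's weak calcium-free assembly can escape detection, so buffer suitability will be judged from chimera wells, regardless of wild-type performance.

For blank wells, we can safely write "no assembly detected at this ionic strength", whereas "calcium is essential" would overreach. If low-salt wells form LH1 without calcium, we will report any calcium gain as enhancement.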